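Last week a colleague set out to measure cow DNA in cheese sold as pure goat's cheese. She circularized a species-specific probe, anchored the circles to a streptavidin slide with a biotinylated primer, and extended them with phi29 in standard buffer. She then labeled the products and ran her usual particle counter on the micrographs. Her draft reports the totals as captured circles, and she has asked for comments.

Review: These totals cannot yet be equated with circles. Products grown on this coating in standard buffer sprawl into dim patches, and a patch may go undetected or register as several objects. She should prepare fresh wells and include 15% PEG 4000 while the polymerase is working, using 15 µl of a 50% solution per 50 µl of mix. Each captured circle should then yield roughly one bright, round object that keeps its shape through washing. Ordering compaction oligonucleotides instead would leave her with far fewer countable spots.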